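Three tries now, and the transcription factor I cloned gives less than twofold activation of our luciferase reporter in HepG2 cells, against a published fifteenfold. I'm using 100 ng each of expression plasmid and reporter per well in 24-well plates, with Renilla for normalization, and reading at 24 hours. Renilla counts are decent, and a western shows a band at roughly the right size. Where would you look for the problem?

My first suspect is high reporter background or a missing activating condition, since the protein is expressed.

1. Compare raw counts with empty vector. If your factor also raises Renilla, normalization hides activation, so normalize to total protein instead.
2. Check the paper for a ligand, partner or serum condition, and the exact promoter fragment. High basal firefly suggests endogenous activity, so try stripped serum for a nuclear receptor, or HEK293 cells.
3. Sequence both plasmids, because a western misses point mutations and similar isoforms. Confirm that the band is absent with empty vector.
4. Titrate 10 to 300 ng of expression plasmid, keeping total DNA constant, and read at 24 and 48 hours.

If it stays flat, request the authors' plasmids and swap them in one at a time. If only their expression plasmid works, try removing any cloning leftovers before your ATG. These may shift initiation to an early internal methionine, giving a nearly full-sized protein missing its N-terminus.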